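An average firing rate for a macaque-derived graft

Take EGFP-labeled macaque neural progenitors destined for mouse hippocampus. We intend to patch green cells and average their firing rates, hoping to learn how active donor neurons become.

With a visible fraction f, the overall mean is f × (green mean) + (1 − f) × (dark mean). Patching supplies only the green mean. In human cortical progenitor grafts in mouse cortex, f falls below one, judging from uncounted histology. For macaque cells, assume neither full labeling nor loss.

To obtain f, stain fixed sections for MAP2 and a macaque-reactive marker absent from mouse cells. Select double-positive neurons with green hidden, then score EGFP. Unless nearly all are bright, report your average for EGFP-positive neurons only, alongside 1 − f.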